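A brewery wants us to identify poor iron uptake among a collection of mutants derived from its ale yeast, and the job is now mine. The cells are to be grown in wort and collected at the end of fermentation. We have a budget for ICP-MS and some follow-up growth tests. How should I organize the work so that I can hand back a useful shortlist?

The usual approach is to pick the pellets lowest in iron, but a cell with defective uptake can still contain a normal amount. That happens in laboratory S. cerevisiae collected after the diauxic shift from nutrient-sufficient synthetic medium, where molybdenum rises instead, sometimes doubling. The Mo response is not established for ale yeast in wort, and iron or copper can fall in rich medium or industrial strains. I need to check before choosing my markers.

1. I will obtain fet3Δ, ftr1Δ and ctr1Δ controls in the ale background and prepare an iron-limited culture of the parent. I will compare them with the respiring, nutrient-sufficient parent, also including the parent at our intended harvest. The wort must supply enough molybdate to quantify. I will not expect normal Fe and Cu in the mutants.

2. I will wash all pellets four times with 1 μM EDTA near pH 8 and four times with deionized water, then measure Mo, Fe and Cu. A Mo rise in the controls would justify using the marker, without telling me why it responds.

3. I will grow four cultures of each collection strain, process them identically, and correct for biomass and plate. Hits will be called against the collection median with the false discovery rate set to 0.05.

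4. I will test hits for sensitivity to an iron chelator, induction of the iron regulon, and rescue by iron or copper. They will also go onto glycerol with and without those metals. I must read these results together, since uptake mutants can respire badly and mitochondrial mutants can switch on the regulon.

5. I will assay uptake directly in any strain with a known mitochondrial or vacuolar ATPase defect, whose Mo may already be high.

If my controls gain Mo, high Mo will qualify a strain for confirmation just as low Fe or Cu does. If they do not, I will build the shortlist from low Fe or Cu and the functional tests.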